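Heat polyamine-coated carbon nanotubes in oxygen, watch half the weight vanish, and you might declare them half coating. You could be badly wrong. The tubes probably burn along with the polymer, at temperatures they would survive alone, so even a bare-tube control leaves the estimate too high.

Cancer researchers face something similar when they put calipers on a mouse's cheek. The jaws enclose muscle as well as tumor, so a nearly tumor-free animal can give a substantial reading, however often it is measured. Each method collects more than its label admits.

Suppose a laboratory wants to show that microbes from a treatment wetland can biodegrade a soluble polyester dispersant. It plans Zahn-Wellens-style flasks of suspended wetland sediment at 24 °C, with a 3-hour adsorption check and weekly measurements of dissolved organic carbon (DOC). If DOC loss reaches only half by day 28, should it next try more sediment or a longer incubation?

Either change would chase a number that has several contributors. Carbon consumed is the coating or tumor, while carbon clinging to particles is the nanotube or muscle. Extra sediment or time might increase only the clinging, producing an apparent success. Even the disappointing half could be generous.

For sediment this remains a suspicion. In sewage sludge, limited evidence indicates that a polyester can pass the 3-hour check yet disappear far more than it biodegrades, probably because its breakdown products sorb later.

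The next experiment should measure oxygen uptake and DOC in the same sealed bottles, with CO₂ traps and sediment-only blanks. Inherent-test loading, 100–500 mg/L solids at 2.5–4 mg per mg test carbon, is a starting point, to be checked with a biodegradable reference. Any improvement should then be judged by blank-corrected oxygen uptake against the polymer's theoretical demand.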